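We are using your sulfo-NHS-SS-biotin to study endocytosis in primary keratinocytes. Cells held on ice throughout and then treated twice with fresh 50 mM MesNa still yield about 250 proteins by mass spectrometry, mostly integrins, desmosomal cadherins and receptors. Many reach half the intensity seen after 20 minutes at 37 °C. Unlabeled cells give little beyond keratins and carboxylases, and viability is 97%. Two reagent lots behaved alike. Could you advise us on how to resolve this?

The likeliest cause is surface biotin that MesNa cannot fully reach. Keratinocytes shelter labeled proteins in desmosomes and beneath the cell, which fits your list. Your controls argue against bead background, dead cells or a faulty lot.

We suggest using cultures at 50–70% confluence in low-calcium medium (below 0.1 mM), if your biology allows. Strip three times for 20 minutes at 4 °C with rocking, using 100–300 mM MesNa in 50 mM Tris and 100 mM NaCl. Check that the pH is 8.6 when cold, because reduction slows markedly near neutrality. For differentiated cultures, adding 2–5 mM EDTA during stripping may help, although mature desmosomes can resist chelation. Wash, then quench with 20 mM iodoacetamide before lysis.

If label persists, keep it off the beads by masking intact cells with 25–50 µg/mL free streptavidin in PBS with 1% BSA for 30 minutes at 4 °C. Wash five times, or the excess will mask internalized biotin at lysis. Results vary between labs and streptavidin may miss sheltered sites, so check that background falls while uptake is preserved.

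To find what works quickly, keep labeled cells on ice and compare no strip, your current strip, the stronger strip with and without masking, and 25 mM neutralized TCEP. Blot the pulldowns for integrin beta 4 or desmoglein 3, plus transferrin receptor, aiming well below a 20-minute sample run alongside. If only the adhesion proteins persist, access is limiting. If all persist, suspect the reduction conditions.

Include an identically processed cold, stripped control in every replicate, subtract it peptide by peptide and report only uptake significantly above it. These abundant adhesion proteins often internalize slowly, so even efficient stripping can leave half the 20-minute signal, and a 60-minute point may separate them better.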